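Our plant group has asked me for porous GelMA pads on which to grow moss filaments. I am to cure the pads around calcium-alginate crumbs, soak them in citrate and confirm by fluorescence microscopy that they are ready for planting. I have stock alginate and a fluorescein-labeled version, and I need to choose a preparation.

Dissolved alginate can stay inside GelMA, probably because long chains barely pass through its mesh. Citrate alone may therefore leave my pads loaded. Before making crumbs, I will cut the chains to around 16 kDa by stirring a covered 20 mg/mL solution for three days at 80 °C, then dialyzing (3.5 kDa) and freeze-drying. Small 1 mm pads will soak in 55 mM citrate in PBS at 37 °C for 48 hours. Experience elsewhere is mixed, so I will check central fluorescence before and afterwards against pads containing unheated alginate.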